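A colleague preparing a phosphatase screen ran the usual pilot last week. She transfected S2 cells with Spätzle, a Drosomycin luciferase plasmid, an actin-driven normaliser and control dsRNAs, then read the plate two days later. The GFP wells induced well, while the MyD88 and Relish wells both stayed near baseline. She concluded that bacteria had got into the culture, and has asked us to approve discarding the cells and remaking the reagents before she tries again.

This plate does not justify discarding anything. Her diagnosis assumes that Toll signalling should survive Relish knockdown, but Spätzle-induced Drosomycin activity in S2 cells can depend on both Relish and Dorsal. She should replace Relish with Imd or Kenny as the specificity control and keep MyD88 as the blocking control.

Because laboratories have had mixed results, she should establish the pattern in her own culture. She can repeat the 48-hour pilot, adding Dorsal, Dif, PGRP-LC, Imd, Tab2 and Kenny dsRNAs. Each reporter-to-normaliser ratio is divided by the induced GFP ratio and multiplied by 100, with uninduced GFP marking full loss. Among the additions, only Dorsal should remove most induction.

In parallel, she should confirm that the four Imd-side dsRNAs suppress an Attacin A reporter exposed to heat-killed E. coli for four hours. If they do, and they spare the Spätzle response, the screen can proceed. If they lower the Spätzle response too, she has grounds to search for contamination or another unintended Imd stimulus.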